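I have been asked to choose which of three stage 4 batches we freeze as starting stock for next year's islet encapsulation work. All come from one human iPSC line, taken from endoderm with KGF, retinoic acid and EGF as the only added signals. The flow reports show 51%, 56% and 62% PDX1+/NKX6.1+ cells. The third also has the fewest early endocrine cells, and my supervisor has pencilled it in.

None of these batches saw a BMP inhibitor, so even the third could contain progenitors with intestinal features and yield very little C-peptide. Its scarce endocrine cells prove nothing. I'll co-stain CDX2, PDX1 and NKX6.1, gate against definitive endoderm, and divide triple-positives by all double-positives. If every batch scores high, I'll try remaking them with 50 ng/mL Noggin through stages 2–4. A low score only earns a place on my shortlist, since brief early LDN193189 can lower CDX2 without Noggin's endocrine benefit. C-peptide+/NKX6.1+ yield from parallel test inductions will decide our stock.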